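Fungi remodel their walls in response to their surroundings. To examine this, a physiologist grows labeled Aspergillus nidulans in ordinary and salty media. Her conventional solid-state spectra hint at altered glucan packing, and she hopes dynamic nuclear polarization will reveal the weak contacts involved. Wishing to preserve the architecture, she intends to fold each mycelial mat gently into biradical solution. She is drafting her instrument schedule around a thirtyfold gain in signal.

A gain of that size belongs to mycelium that has been ground in the biradical solution. Gently mixed mats may gain nothing, and waiting longer does not rescue them. The wall polymers are crowded and partly hydrophobic, which probably keeps the radical too distant unless force is applied. Losing a factor of thirty in signal multiplies acquisition time by about nine hundred, so delivering the radical must come before delicacy.

For each culture, she should weigh out about 5 mg of washed, moist mycelium and add 50 µL of newly prepared 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). The decisive step is to grind this mixture thoroughly with a mortar and pestle for 10–15 minutes. A few moments of kneading will not do. About 3 mg of the product, still well hydrated, then goes into a 3.2 mm sapphire rotor and is cooled to about 100 K.

Next she should record matched carbon cross-polarization spectra with and without microwaves. The enhancement is ε = I(on)/I(off), read from the wall's anomeric region at 99–105 ppm, because glycerol can be enhanced even when the wall is not. She should measure polarization buildup in the same region. At 600 MHz, a good sample has ε of roughly 30 and a buildup time of 3–5 seconds. Low wall enhancement, especially alongside sluggish buildup or bright solvent peaks, calls for more grinding. No enhancement anywhere calls for checking the radical and microwaves. Only then should she fix her schedule.

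Her concern about architecture is best answered by repeating the conventional spectra after grinding and looking for changes. If she fears that freshly harvested cells will reduce the radical, thorough washing and cold grinding should come before any cut in duration. The recommended time has not been optimized, and the evidence behind it is slight, so she should verify the enhancement separately for both cultures.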